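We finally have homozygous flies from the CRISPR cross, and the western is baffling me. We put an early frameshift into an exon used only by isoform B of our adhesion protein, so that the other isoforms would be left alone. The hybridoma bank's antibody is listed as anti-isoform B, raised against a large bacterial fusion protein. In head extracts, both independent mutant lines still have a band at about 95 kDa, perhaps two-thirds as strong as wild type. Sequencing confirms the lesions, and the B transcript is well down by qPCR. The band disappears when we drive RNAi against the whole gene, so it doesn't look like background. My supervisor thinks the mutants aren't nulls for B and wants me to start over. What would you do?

I wouldn't start over. The antibody probably also recognizes other isoforms, since a large fusion protein may well include shared sequence. Losing B while retaining a comigrating isoform would explain the weaker band, and whole-gene RNAi only shows that the band comes from your gene.

1. Get the immunogen boundaries from the bank or original paper, and check that their "B" is your B, since names change. Align the entire immunogen against each isoform's protein sequence, and see which others should run near 95 kDa. Even a short shared stretch could hold the epitope. This is the quickest check.
2. Express tagged B and the other candidates separately in S2 cells, alongside empty vector. Blot with the monoclonal and an anti-tag antibody from another species in separate channels, so you can tell an unrecognized isoform from an unexpressed one. Detection of another isoform proves cross-reactivity. A long run of head extracts on a 6% gel may also resolve a doublet, with one band missing in the mutants.
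3. Test your supervisor's concern by RT-PCR across the mutated exon, sequence the products, and look for downstream in-frame start codons. Altered splicing or reinitiation can rescue a frameshift, although your reduced transcript fits nonsense-mediated decay and makes this less likely.

If doubt remains, immunoprecipitate from wild-type and mutant heads and use mass spectrometry to look for B-specific peptides downstream of the lesion. They should appear only in wild type.

Keep both lines going meanwhile. I would only make a new allele if B protein turns up, since another true B null would give you the same blot.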